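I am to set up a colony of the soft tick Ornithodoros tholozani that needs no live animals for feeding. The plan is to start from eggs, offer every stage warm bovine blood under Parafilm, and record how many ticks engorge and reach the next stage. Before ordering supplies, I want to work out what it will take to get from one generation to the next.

Everything hangs on the first meal, and that is where my plan is weakest. Experience at the bench is that these larvae feed poorly through membranes, so I could end up with hardly any nymphs. They will, however, engorge and moult after a night immersed in blood, with fewer than one in ten dying on average. That hasn't been proven superior under matched conditions, but it does sustain a colony.

I'll keep hatchlings dark at 25°C and 80% relative humidity until they are 14–32 days old. I need heparinized bovine blood, no more than a week old and PCR-negative for Borrelia. Each 1.5 mL conical tube gets five larvae and 100 µL, then spends the night in a 35°C water bath. Next morning I'll remove the blood, wash the larvae three times in phosphate-buffered saline, dry them on tissue and house the engorged ones singly in ventilated tubes.

A survivor may still be unfed, so I'll count engorgement and moults against all larvae exposed. I'll order tubes for the larvae and reserve the Parafilm for nymphs and adults.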